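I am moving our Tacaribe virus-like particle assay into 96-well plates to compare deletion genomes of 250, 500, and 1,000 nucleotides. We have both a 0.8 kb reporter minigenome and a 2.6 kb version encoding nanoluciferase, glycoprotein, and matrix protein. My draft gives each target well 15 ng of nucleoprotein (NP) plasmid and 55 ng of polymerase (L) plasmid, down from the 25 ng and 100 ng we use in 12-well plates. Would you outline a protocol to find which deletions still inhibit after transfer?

Supplying targets with NP and L is the standard way to get high counts, but it could make all three deletions look inactive. Abundant helpers can bring the signal close to control levels even when the particles carry less minigenome. Relief of competition is the likely explanation, although it is unproven. Let targets without any plasmid answer your question.

First, choose the 2.6 kb minigenome. It is closer to natural segment length, and the short one may miss inhibition by your two larger constructs. Its bright reporter also helps you do without helpers.

Second, titrate minigenome, NP, and L in producers until counts are strong but clearly decrease when both helpers are halved. Then set up each deletion alongside a no-deletion control and a control lacking L.

Third, harvest after 72 hours and share each supernatant between plasmid-free targets and a comparison set given NP and L. Measure after another 72 hours.

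Fourth, validate the plasmid-free plate. The no-deletion control should be well above the control lacking L and should dim as you dilute the supernatant.

Fifth, divide each deletion's counts by the no-deletion counts from the same target condition. Masking appears as a quotient below one without helpers and close to one with them.

Sixth, revise your helper doses, especially if plasmid-free cells prove too dim. Your draft supplies six to seven times as much per area as your 12-well recipe, whose equivalent is roughly 2 ng of NP and 8 ng of L plasmid. Whether low doses also mask inhibition is untested, so titrate them and redo the dilution check before calling any construct inactive.

Finally, quantify minigenome and deletion RNA in the harvested particles. To distinguish poorer delivery from ongoing competition in targets, add a transfer with equal minigenome input.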